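In at least one Streptococcus pyogenes strain, ending the ssrA degradation tag in ASV leaves growing cells with single-copy mNeonGreen almost invisible by widefield microscopy, even with a strong promoter. Ending it in LDD leaves them visible and only slightly dimmer than untagged cells. Yet LDD is not stable: cultures lose about half their fluorescence within three hours of a translation block, against about a sixth with no tag. Choosing ASV as the usual compromise between brightness and turnover can therefore leave you with little to image, while treating LDD as a stable control gives you a baseline that fades once synthesis stops.

**Which tag should I use?**

To keep a destabilized reporter visible, use the species' own tag ending in LDD (AKNTNSYALDD). The cost is slower decay than with ASV, which loses about 70% in three hours. ASV remains measurable in a plate reader in low-autofluorescence medium, but Todd-Hewitt yeast broth masks even a bright reporter there. The native LAA ending gives no visible fluorescence. For a stable control, use untagged mNeonGreen.

**Why does the signal fade?**

Tag-directed proteolysis is the likely explanation. Faster degradation probably also contributes to ASV's dimness, although that construct could yield less fluorescent protein to begin with.

**Can I image promoter shutdown with LDD?**

It is the first tag to try, but whether individual cells dim at the bulk rate and stay visible after a real shutdown is unproven. Expect to resolve only changes that take hours. Division also dims growing cells, so compare with an untagged reporter.

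**How do I check it?**

Grow spectinomycin-sensitive LDD, untagged and promoterless strains with your own promoter, integration site and medium. In exponential phase (OD620 0.2), add 100 µg/mL spectinomycin or water, a workable way to compare decay. Measure cell brightness then and in fresh samples three hours later. If blocked LDD cells roughly halve in brightness and stay above background while blocked untagged cells change little, proceed and confirm with one real shutdown. Otherwise, measure mRNA instead or, if dimness was the only problem, raise exposure or expression and repeat.

**Does this apply to my system?**

It holds for an integrated, strongly expressed reporter during exponential growth in an RPMI-based defined medium, with imaging at roughly 300 ms. ASV might be usable at longer exposures, and ASV-tagged reporters reportedly stay brighter in E. coli and Mycobacterium. With another strain, fluorophore, promoter or medium, run the check before relying on the tag. For imaging in S. pyogenes, start with LDD and keep an untagged control.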